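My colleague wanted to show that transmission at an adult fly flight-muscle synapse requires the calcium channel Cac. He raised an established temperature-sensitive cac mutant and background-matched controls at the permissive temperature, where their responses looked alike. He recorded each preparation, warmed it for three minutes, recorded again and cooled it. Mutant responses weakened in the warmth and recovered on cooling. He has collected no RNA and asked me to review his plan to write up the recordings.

His plan is sound, and he does not need RNA for this claim.

The concern with disabling a release component is that its partners may decline too. When a hairpin acts for days, the neuron has time to change its expression of other active-zone genes. Chronic cac RNAi in larval motor neurons can lower Rbp mRNA, for example. For that design, I would ask for partner transcripts and synaptic staining before crediting the whole defect to Cac.

Here the perturbation lasted three minutes, which is too brief for altered transcription to deplete proteins at the terminal. Each synapse is also compared with itself, so any lifelong expression difference is already present in its baseline. Recovery on cooling fits a reversible change in channel function.

He can finish with the ordinary analysis:

1. Apply the same recording-quality criteria to both genotypes, and confirm that bath temperature, calcium concentration and stimulation were matched.

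2. Average the evoked amplitudes separately for the baseline, warm and recovery periods of each preparation. Check that stimulation still recruited the motor axon during warming.

3. Divide the warm average by the baseline average. Do the same for recovery, which helps to exclude rundown as the explanation.

4. Compare these ratios between mutants and controls, since temperature affects normal synapses as well. Treat each fly as one replicate, because repeated sweeps from one animal are not independent.

5. Report the genotype difference with its confidence interval, and show the individual animals and representative traces.

If the mutant's reduction clearly exceeds any change in the controls, he can conclude that normal evoked transmission at this synapse depends on Cac function. He should state the duration of warming in the methods and go ahead with the write-up.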